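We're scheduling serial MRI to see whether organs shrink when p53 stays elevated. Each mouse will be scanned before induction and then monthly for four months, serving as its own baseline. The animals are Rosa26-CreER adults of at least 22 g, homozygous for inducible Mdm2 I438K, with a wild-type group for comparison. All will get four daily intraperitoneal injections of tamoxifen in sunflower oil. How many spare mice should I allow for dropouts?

Spare mice won't rescue this design, but injecting subcutaneously will remove its main source of dropouts. With intraperitoneal induction, expect your mutants to reach humane endpoints with diarrhea, gut injury and weight loss. The mutation would then appear lethal, since neither healthy wild-types nor baseline scans tell you how a switched animal fares under a different procedure.

Give both groups 3 mg of tamoxifen subcutaneously on day 1, followed by 2 mg a day through day 4. You will get efficient recombination and p53 accumulation without the gut injury, and the mutants can remain outwardly healthy for months.

Pair the scans with plasma lipase, which stays raised in these mice and signals pancreatic damage despite their appearance. Measure recombination in a few animals soon after induction and in the imaged organs at the end. Unswitched cells may take over with time, which would change what a normal organ volume means.

Some males, whatever their genotype, will reach humane endpoints from hernias near the second monthly scan. Allow for those losses, and book the scanner for a subcutaneously induced cohort.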